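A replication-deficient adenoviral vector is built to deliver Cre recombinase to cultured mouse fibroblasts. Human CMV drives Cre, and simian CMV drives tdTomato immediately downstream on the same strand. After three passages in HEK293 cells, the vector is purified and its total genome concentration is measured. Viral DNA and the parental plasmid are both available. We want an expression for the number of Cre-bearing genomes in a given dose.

Count Cre separately from the backbone, because growth can uncouple them. The two promoters can recombine despite sharing only about 61% identity, leaving a genome with one hybrid promoter and tdTomato. It still replicates, so total counts and red fluorescence conceal the change.

Suppose a sample contains N genomes, of which a fraction f retain Cre. Quantitative PCR reports afN Cre copies and bN backbone copies, where a and b describe the assays' responses. The viral ratio is thus fa/b. Every parental plasmid contains both targets, so its ratio is a/b. Division cancels the assay terms:

f = (Cre/backbone in virus) / (Cre/backbone in plasmid).

A dose of D genomes therefore supplies fD copies of Cre. At most that many genomes are intact, since other damage goes uncounted.

By passage three, f can be close to zero, although the evidence is too narrow to predict it without measuring. A low value calls for removing the shared sequence that permits deletion. Rebuild with human CMV and unrelated EF1α, use different polyadenylation signals, and determine f again.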